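A researcher studying RNA splicing would naturally trust a published neutral insert. Yet such a sequence can carry an overlooked motif that suppresses a splice site, so that real suppressors tested against it appear to do nothing.

Psychologists inducing feelings of detachment place similar trust in a nature video. Watching it alone in dim light itself increases detachment, shrinking the induction's apparent effect. Both comparators move the outcome the way the treatment does.

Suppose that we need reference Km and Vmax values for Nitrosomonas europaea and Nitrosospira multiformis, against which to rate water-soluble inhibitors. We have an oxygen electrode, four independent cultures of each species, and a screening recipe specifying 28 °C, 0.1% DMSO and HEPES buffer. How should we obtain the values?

The recipe's no-inhibitor control is as tempting as the insert or video. If its solvent depresses oxidation, inhibitors tested without solvent will seem too weak.

In these bacteria, 0.1% DMSO can cut both apparent constants by around 10% to a third, although growth is unaffected. N. multiformis appears the more susceptible. The cause is unknown and reports conflict, so test each species.

Here there is no need to find a substitute comparator, because the solvent can simply be omitted. Split each washed culture between solvent-free medium and 0.1% DMSO, and measure both to saturation at constant pH. Calculate paired ratios for Km and Vmax separately, and adopt the solvent-free means as the reference.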